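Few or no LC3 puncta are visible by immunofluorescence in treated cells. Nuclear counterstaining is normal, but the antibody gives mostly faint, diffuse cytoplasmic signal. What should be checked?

Check fixation and permeabilization first, because Triton X-100 can strip LC3-II from autophagosome membranes and leave only faint, diffuse staining. Try 100% methanol at −20 °C for 10 minutes with no subsequent detergent. If a co-stain or fluorescent protein cannot tolerate methanol, use 4% paraformaldehyde for 15 minutes followed by 50 µg/mL digitonin for 5 minutes. Normal nuclear staining says little about either step.

The next possibility is that autophagosomes are scarce or are being cleared quickly. Compare vehicle, your treatment, bafilomycin A1 (100 nM for the final 2 to 4 hours), and treatment plus bafilomycin, ideally with both fixation methods. Chloroquine at 50 µM is a good substitute. If the blocker gives clear puncta, the staining works, and more puncta with the combination means your treatment increases flux. In cells with high basal flux, an active mTOR inhibitor can even reduce puncta below vehicle by speeding their clearance. This depends on line, dose and timing, so if your vehicle cells are punctate, check that the blocker prevents the fall. If the treatment adds nothing to the blocker alone, check its dose and timing against 250 nM Torin 1 for 2 hours, also with and without blocker.

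If even blocked cells lack puncta, suspect the antibody. Confirm that it is validated for immunofluorescence of endogenous LC3B, since many work well only on blots. Titrate around 1:100 to 1:500 overnight at 4 °C, verify that the secondary matches the host species, and include a secondary-only control. If that control looks like your samples, the diffuse signal is just background. A blot showing increased LC3-II in parallel bafilomycin-treated cells would confirm that the problem lies in staining or imaging, and would justify trying another antibody.

Finally, use a 60× or 63× oil objective and a short z-stack, as puncta are only about 0.5 to 1.5 µm across and are easily missed. Set exposure on the bafilomycin sample, keep it fixed, and count puncta in at least 50 cells per condition. Co-staining for p62 is useful here, since bright p62 dots without LC3 in blocked cells suggest an LC3 detection problem.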